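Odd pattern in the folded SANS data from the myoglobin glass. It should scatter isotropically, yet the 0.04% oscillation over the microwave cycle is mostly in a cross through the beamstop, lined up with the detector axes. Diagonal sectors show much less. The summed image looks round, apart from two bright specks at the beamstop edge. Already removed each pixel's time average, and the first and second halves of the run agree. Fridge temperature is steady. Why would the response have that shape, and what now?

My best bet is a readout artifact. Multiwire detectors can have a small modulation locked to the framing, which survives mean subtraction. The specks are probably direct beam leaking past the beamstop, and their modulation spreads along the wires, making a cross. Microwave pickup or modulated slit streaks are less likely.

1. Check whether the arms pass through the specks, and map the phase in bright regions. Regular steps between rows implicate the detector. Masking only the specks won't undo readout errors.
2. Recenter or enlarge the beamstop and repeat. If the cross persists, attenuate the beam, since fractional dead-time effects should shrink.
3. Run matched solvent with identical cycling, framing and beamstop, and comparable statistics. Subtract its time-dependent part from the sample's.
4. Cycle the microwaves off resonance. A surviving cross suggests readout or pickup, so check grounding and cables.
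5. Rotate or tighten the guard aperture to test for streaks.

Meanwhile, mask the affected rows and columns and analyze the diagonals. Normalize to the incident monitor, since a beam spot's false modulation can swamp the real transmission change.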